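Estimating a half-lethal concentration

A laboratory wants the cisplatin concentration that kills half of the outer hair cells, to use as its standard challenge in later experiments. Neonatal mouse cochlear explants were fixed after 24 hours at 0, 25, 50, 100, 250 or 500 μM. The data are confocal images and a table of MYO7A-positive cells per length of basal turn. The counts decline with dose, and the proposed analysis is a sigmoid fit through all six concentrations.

First replace the counts with structural ones, accepting any bundle or cuticular plate above an intact nucleus regardless of MYO7A brightness.

The reason follows from how a count arises. Let N(d) be the density of cells present at dose d, and p(d) the fraction staining above threshold. The marker count is M(d) = N(d) × p(d). Since p(0) is about 1,

M(d)/M(0) ≈ S(d) × p(d), where S(d) = N(d)/N(0).

The table therefore measures survival, S, only while p stays near 1. Cisplatin lowers p, probably by inhibiting protein synthesis. After a day at 500 μM, p can approach zero while S remains near 1. Real loss rises to about 250 μM and then nearly disappears, so a smooth decline in M hides a reversal in S.

Obtain S directly as follows.

1. Stain with phalloidin, a nuclear dye, and antibodies to MYO7A and cleaved caspase-3, repeating cultures if necessary.
2. Image from the bundles through the supporting cell nuclei at fixed settings, and add a high-gain MYO7A scan.
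3. Record structurally intact cells as present, vacant positions as missing, and cells with fragmented nuclei or cleaved caspase-3 as dying.
4. Assign signals to layers in side views, because supporting cells die beneath preserved hair cells at high doses.
5. Express N per 100 μm in matched regions, and report intensity separately.
6. Calculate p = M/N at each dose. Controls should give about 1, and 100 μM should produce real loss in N.
7. Wash parallel explants and culture them for 24 more hours. At 500 μM, p should return toward 1 with normal nuclei and stable N.

Plot every dose, but fit only the descending part of S, and report where it crosses 0.5, if it does. The reversal rests on limited, short-term neonatal evidence, so locate it in your own cultures. It does not make high doses safe.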